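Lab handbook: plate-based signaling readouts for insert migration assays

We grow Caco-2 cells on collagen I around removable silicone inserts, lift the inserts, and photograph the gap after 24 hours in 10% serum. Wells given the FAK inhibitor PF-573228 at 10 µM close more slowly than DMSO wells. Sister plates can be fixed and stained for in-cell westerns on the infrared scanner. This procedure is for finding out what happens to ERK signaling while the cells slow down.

Plan for phospho-ERK to move in either direction. A linear pathway predicts a fall, and buffering by serum predicts little change. In Caco-2 cells, however, this drug can lift phospho-ERK above vehicle within an hour and to nearly double by the next day, while FAK phosphorylation and migration decline.

1. **Fix plates at one hour and 24 hours, each with its own DMSO wells.** An early plate alone misses rebound, and a late plate alone misses temporary suppression. Use the migration plate's dosing schedule, since exposure length can change the response.
2. **Stain for FAK-pY397, total FAK, phospho-ERK and total ERK in every condition.** Include any MEK inhibitor controls, because blocking the downstream pathway can activate FAK.
3. **Divide treated phospho/total by time-matched vehicle phospho/total.** Use two-sided tests, since a test for a decrease cannot detect a rise. Set replicate numbers from a pilot, allowing for noisy late ERK readings.
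4. **Decide whether the drug worked from pY397.** Bright phospho-ERK wells are compatible with FAK inhibition and are no reason to discard a plate.
5. **Fix intermediate plates if the response changes direction.** Compare gap closure over those intervals, because a day's delay may come from a few hours of suppression.
6. **Follow a rise with a dose series and an unrelated inhibitor or FAK knockdown.** Agreement supports an on-target effect. Lost negative feedback is an untested explanation, and 10 µM may affect other targets.

Results from other labs are mixed, with phospho-ERK falling or staying level in some cell types. The expectation above rests on one line at a single dose, mostly in subconfluent islands, so establish the direction at both times in your own insert cultures.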